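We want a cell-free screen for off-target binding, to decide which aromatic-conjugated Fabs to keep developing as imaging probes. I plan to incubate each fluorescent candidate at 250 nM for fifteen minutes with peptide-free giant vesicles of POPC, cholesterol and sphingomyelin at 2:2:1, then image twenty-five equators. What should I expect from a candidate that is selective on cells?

Your screen assumes that an artificial surface will hold nothing unless a cell would hold it too. Yet exposed materials offer countless small attractions, and what they retain depends on what else is present. An acidic peptide can stay behind in a chromatography system when injected pure, but does so much less alongside the protein protamine, possibly through ion pairing. The cleaner standard thus misrepresents the real sample.

Your vesicles are that cleaner standard. They have a cell's lipids but lack its hydrated carbohydrate layer, which probably keeps conjugates off the membrane. So a selective candidate may give bright rims, and you could discard a good probe. Aromatic-conjugated Fabs that stain antigen-negative cells at background can bind substantially to bare vesicles. Cholesterol increases this, probably because its small headgroup exposes hydrophobic sites.

Supply a replacement layer, starting with 3 mol% DSPE-PEG2000, 38.8% POPC, 38.8% cholesterol and 19.4% sphingomyelin. The evidence covers few conjugates, so titrate from 0 to 5 mol% with the stickiest candidate that is clean on cells. Keep the lowest level that reduces it to the unmodified Fab's background. Confirm that coated vesicles with epitope still stain, and check against cells with and without antigen before rejecting any candidate.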